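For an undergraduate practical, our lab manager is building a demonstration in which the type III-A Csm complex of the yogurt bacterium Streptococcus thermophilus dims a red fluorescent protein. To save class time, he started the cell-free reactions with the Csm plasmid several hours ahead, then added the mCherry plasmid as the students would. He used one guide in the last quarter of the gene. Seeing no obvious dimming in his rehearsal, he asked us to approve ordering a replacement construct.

The rehearsal does not show that the construct is faulty. Its main weakness is the advance preparation, because Csm that represses when made alongside its reporter can appear inactive when made beforehand. The habit is understandable, as the same head start makes Cascade more effective. Nobody has established why they differ.

Before ordering a replacement, he should rerun the assay with all the DNA going in at once. He should also make several guides against the beginning of the mCherry message, since his distant target might conceal activity on either schedule. He should skip sites whose flanks can pair with the crRNA's repeat-derived tag, which would block Cas10 activation. Two further guides are needed as controls, one matching nothing and one directed at the template strand.

For each guide, he should assemble 12 µL of reaction with the reporter at 0.5 nM and the plasmid carrying Csm, Cas6 and the array at 1 nM. If expression uses inducible T7, 0.2 nM polymerase plasmid and 0.5 mM IPTG go in at the same moment. Two 5 µL aliquots then go directly into the reader for 16 hours at 29°C, beside a blank of plain mix.

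The fraction of expression remaining is (targeting − blank)/(nontargeting − blank), taken at the final reading. He should collect three independent runs, compare conditions with Welch's t-test, and check that the template-strand fraction is about one. Continued failure would leave the question open and call for different early sites.

This advice comes from limited experience with another species, and the preference for early sites is tentative. If he still wants to prepare ahead, he can try a successful guide both ways, normalizing each to its own nontargeting reaction. His handout should describe any dimming as repression, since fluorescence cannot reveal whether RNA or DNA was cut.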